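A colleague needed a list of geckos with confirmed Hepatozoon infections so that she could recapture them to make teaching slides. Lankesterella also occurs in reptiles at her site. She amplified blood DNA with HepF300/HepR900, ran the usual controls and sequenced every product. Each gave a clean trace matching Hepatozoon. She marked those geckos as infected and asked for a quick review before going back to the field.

Check first which genus each read matches, because that decides whether any animal needs another test. Here every read is Hepatozoon, so her list stands.

Trouble with these primers arises when the sequence comes back as Lankesterella or Schellackia. The pair favors those eimeriorinids in mixed infections, and even a flawless trace then leaves Hepatozoon status open until a hemogregarine-specific PCR, melt-curve qPCR or positive smear settles it. She has no such reads. With sound controls, a Hepatozoon sequence is direct evidence of the infection she is looking for, and a second assay would not change any entry.

She should match the sample numbers to the capture records, recapture those geckos and prepare her slides as planned. "Hepatozoon detected by PCR and sequencing" is the right label. It makes no claim that the listed animals lack other parasites or that geckos without a band are uninfected, and her purpose requires neither claim.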